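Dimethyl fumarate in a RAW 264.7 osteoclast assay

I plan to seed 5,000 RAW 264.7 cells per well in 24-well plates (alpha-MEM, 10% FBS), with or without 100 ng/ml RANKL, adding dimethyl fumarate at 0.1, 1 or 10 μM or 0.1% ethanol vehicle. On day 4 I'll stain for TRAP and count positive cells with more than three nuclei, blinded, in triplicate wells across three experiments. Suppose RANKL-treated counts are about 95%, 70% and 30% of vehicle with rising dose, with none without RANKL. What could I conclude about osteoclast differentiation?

Counting multinucleated TRAP-positive cells was established with primary marrow cultures, and it relies on precursors that survive, respond to RANKL and become dense enough to fuse. RAW 264.7 cells meet these requirements without added M-CSF or stromal support. Starting from 5,000 per well, a few days of proliferation produces colonies in which fusion can occur, and the absence of osteoclasts without RANKL confirms that the readout depends on induction.

Dimethyl fumarate is a thiol-reactive electrophile, so it could lower counts by killing precursors. Explaining a 70% fall this way would require substantial cell loss at 10 μM, and some already at 1 μM. In serum-containing macrophage cultures, toxicity generally emerges at several tens of micromolar or above, while lower concentrations activate Nrf2 and antioxidant responses that oppose RANKL signalling. Killing is therefore unlikely to dominate.

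Unlike primary precursors, this line divides rapidly, so slower growth could also reduce fusion by lowering density. Marked growth arrest is similarly unlikely at these doses, and it would be apparent as sparse mononuclear cells in the stained wells, including the treated wells without RANKL. Counting total nuclei in those same plates would document this.

The reasonable conclusion is that dimethyl fumarate inhibits RANKL-induced osteoclast differentiation in RAW 264.7 cells in a dose-dependent manner, with little effect at 0.1 μM, about 30% inhibition at 1 μM and about 70% at 10 μM. Half-maximal inhibition lies at roughly 3 μM. The counts do not distinguish impaired early commitment from impaired fusion, or establish an effect on bone resorption.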